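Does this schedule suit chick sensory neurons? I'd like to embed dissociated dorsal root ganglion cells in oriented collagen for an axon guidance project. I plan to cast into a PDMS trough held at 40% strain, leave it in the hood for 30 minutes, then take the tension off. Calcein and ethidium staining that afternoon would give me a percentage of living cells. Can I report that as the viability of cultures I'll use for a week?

An afternoon stain can't establish that, and I would also take the tension off much sooner.

Embryonic hippocampal neurons held at 50% strain for 30 minutes at room temperature mostly look alive two hours after release, yet few last to day 3. Nobody has established whether that carries over to chick sensory cells or to 40%, so you need to check your own cultures. You already have a reason to shorten the wait, though, because late release buckles fibrils and gives poor orientation.

Keep your 40% strain, applied at right angles to the direction you want axons to follow. Load the cold mixture and relax the trough after roughly five minutes, while it is partly liquid. Incubate for 30 minutes at 37 °C before adding medium. With labelled collagen, you should see short fibrils just before release and no buckling after setting. If you have to adjust, first try the earliest time that aligns well.

Cast an unstrained gel too, with only a five-minute wait. Run your stain and a metabolic assay on both at day 3, and report that comparison.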